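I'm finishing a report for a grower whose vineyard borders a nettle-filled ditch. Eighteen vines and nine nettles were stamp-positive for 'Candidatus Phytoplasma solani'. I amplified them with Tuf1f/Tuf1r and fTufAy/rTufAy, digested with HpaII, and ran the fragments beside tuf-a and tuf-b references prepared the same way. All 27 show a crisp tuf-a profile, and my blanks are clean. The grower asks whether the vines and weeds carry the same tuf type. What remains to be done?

This assay needs extra work in two circumstances. Infected samples sometimes amplify poorly, as often happens with beet taproots, and then need fusAF1/tufBR1 followed by fusAF2/tufBR1. A tuf-b profile from HpaII can also conceal tuf-d, which takes TaiI or sequencing to recognise. Every one of your positives gave a clear tuf-a profile, however. No plant is missing from the count, and there is no tuf-b group in which tuf-d could hide. Your ordinary reading of the gel stands, without further primers or enzymes.

Score all eighteen vines and nine nettles as tuf-a. List them by host and position, and attach the gel image with its references and blanks labelled. If your laboratory routinely confirms a few calls by sequencing, use an existing product from each host.

Then tell the grower that both hosts carry the nettle-associated type. Explain that this fits the ditch being a source of infection, although sharing a tuf type does not by itself prove where the vines acquired it.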